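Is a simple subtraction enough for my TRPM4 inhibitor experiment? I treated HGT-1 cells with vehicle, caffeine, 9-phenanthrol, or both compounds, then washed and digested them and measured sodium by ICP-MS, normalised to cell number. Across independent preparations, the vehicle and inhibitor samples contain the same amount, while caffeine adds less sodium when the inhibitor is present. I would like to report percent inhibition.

Comparing the caffeine increment with and without inhibitor is the standard choice, and it works here. You would need knockdown as your primary test if the blocker disturbed the measurement itself, as when 9-phenanthrol overlaps the sodium dye SBFI or high-dose TPPO raises the resting signal. Your mass spectrometry involves no fluorescence, and your inhibitor leaves resting sodium unchanged.

For each preparation, calculate 100 × [1 − (both − inhibitor)/(caffeine − vehicle)]. Report the mean and its uncertainty as the 9-phenanthrol-sensitive share, consistent with TRPM4 involvement.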